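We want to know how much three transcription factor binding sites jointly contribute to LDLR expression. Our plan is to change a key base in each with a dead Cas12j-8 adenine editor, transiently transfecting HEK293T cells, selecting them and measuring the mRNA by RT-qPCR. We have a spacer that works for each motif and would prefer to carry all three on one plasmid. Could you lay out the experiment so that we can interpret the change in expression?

An RT-qPCR value averages over all the selected cells, including those edited at three, two, one or none of the motifs. Your signal therefore depends on getting good editing at every site, which makes the editor and guide construct the first things to settle.

1. Use the endCas12j-8 version of the editor. It carries five arginine substitutions and often edits severalfold better than the version lacking them.
2. Build one U6 transcription unit containing your three spacers, with a direct repeat ahead of each. You may feel obliged to add tRNAs or ribozymes between them, as Cas12j needs an intact RuvC site to split arrays in vitro. This dead editor manages without them in transfected HEK293T cells, so they would complicate the plasmid before you had any reason to.
3. Set up replicate transfections with the array, with a mixture of the three single-guide plasmids, and with a non-targeting guide. Hold editor DNA and total guide DNA constant throughout.
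4. After selection, take DNA and RNA from each culture and sequence the motifs. If the array repeatedly trails the mixture at a key base, it is losing you efficiency at that motif.
5. Normalise LDLR mRNA to your reference genes and express it relative to the non-targeting control. Report it beside the three editing fractions as the effect in a partly edited population, since those fractions don't tell you how many cells carry all three changes.

You may ask whether so simple an array is sure to work. With this protein, three working spacers and selected, plasmid-transfected HEK293T cells, you can expect efficient editing at all three sites. You can also rely on an array ending in one self-cleaving HDV ribozyme to do about as well as separate guides. What isn't established is whether the bare version gives up some efficiency by comparison. If you want that known match for your expression assay, put the one ribozyme at the end. If not, clone the bare array and start the transfections.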